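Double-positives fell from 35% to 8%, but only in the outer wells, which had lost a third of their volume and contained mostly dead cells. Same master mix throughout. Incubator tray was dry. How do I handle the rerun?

Refill the tray and rerun with your samples in the inner wells only. This looks like evaporation: losing a third of the volume concentrates the medium about 1.5-fold, which is enough to kill the cells. The inner wells had the same master mix, so there's no reason to change reagents.

Clean the tray, fill it with warm sterile water and let the incubator equilibrate overnight. Assuming a 96-well plate, use the central 60 wells at 200 µl each and put 200 µl of sterile PBS in the perimeter. Spread conditions and replicates across the plate, keep it away from the door and fan, and use a second plate if you run out of room.

Check volumes daily against a freshly filled well. If they still drop, check the door seal and put the plate in a vented box with sterile water. Avoid airtight sealing, since the medium needs CO2 exchange. At harvest, include a viability dye and gate on live singlets before scoring double-positives.

Exclude all the outer wells from the first run as a technical failure and record why. The inner wells are usable if their volume and viability were normal and they include the necessary controls, but check the second ring in particular. Putting the tray on a weekly top-up rota should stop it happening again.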